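Three cysteines anchor the iron-sulfur cluster of certain enzymes. Replace one, rebuild the cluster chemically, and the enzyme may keep over half its activity, probably because excess iron and sulfur fill the weakened site. A real anchor then looks dispensable. Replacing all three gives a much better zero.

In general, a partial disabling can be overwhelmed by an abundant supply.

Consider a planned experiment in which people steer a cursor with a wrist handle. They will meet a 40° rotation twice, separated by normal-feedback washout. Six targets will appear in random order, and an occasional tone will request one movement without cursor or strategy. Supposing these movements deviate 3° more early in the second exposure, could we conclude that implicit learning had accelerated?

The tone resembles the single replacement, since it is trusted to abolish something that it may only weaken. The abundant supply is deliberate aiming, which people recall promptly on meeting a rotation again. If aiming grows by 20°, carrying over just 15% would supply the entire gain.

In arm reaching, such leakage probably makes implicit learning look faster even when it is unchanged or reduced. For the wrist this remains a suspicion, so check before concluding. Clamp the cursor to a path 15° off target, and tell participants to ignore it and always move straight. Finish both exposures with ten no-feedback cycles. Faster recalibration should survive this change. If relearning is smaller instead, compare it with a first-exposure group given matched normal-feedback practice, because washout feedback can itself depress adaptation.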